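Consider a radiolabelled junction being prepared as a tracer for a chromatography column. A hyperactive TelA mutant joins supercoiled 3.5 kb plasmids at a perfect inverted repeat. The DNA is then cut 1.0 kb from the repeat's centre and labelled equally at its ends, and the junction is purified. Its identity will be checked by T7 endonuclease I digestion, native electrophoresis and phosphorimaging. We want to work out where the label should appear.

Each plasmid contributes arms of a = 1.0 kb and b = 2.5 kb, so a junction holds four labelled arms totalling 7.0 kb.

Cutting two opposing strands divides this into two pieces. Depending on pairing orientation and cleavage axis, both measure a + b = 3.5 kb, or they measure 2a = 2.0 kb and 2b = 5.0 kb. The usual derivation ends here.

Cutting all four strands instead gives four pieces, two of length a and two of length b, halving the mean length. Such TelA junctions mainly give this second pattern, even in mild digests. Therefore, predict most label at 1.0 and 2.5 kb, with the other three sizes secondary. Each arm carries one label, so the two main signals should be similar. Either orientation yields identical arms, so they cannot reveal pairing.

Telomere resolution or cleavage of the unreacted site would also generate a and b. Exclude these with untreated junction and digested linear substrate.

Arm dominance is a qualitative observation from one system, and its cause is unproven. Test for overdigestion by reducing enzyme and time.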